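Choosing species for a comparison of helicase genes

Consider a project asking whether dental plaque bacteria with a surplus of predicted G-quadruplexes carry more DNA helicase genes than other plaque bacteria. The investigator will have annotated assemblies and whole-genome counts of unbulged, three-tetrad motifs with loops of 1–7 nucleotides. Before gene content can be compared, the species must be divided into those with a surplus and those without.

The grouping depends heavily on how the expected count is obtained. About four fifths of oral genomes called enriched against genome-wide dinucleotide composition lose that status when composition is preserved within 1-kb windows. A helicase association based on the first grouping alone could therefore reflect local composition.

Calculate two expectations. Apply a dinucleotide-preserving shuffle to whole contigs and, separately, to non-overlapping 1-kb windows, a reasonable size although the optimum is unsettled. Scan 10–50 randomizations of each kind exactly as the real genome was scanned, adding more if the mean is near zero. Test the observed count against each mean with a one-sided Poisson test, and apply Benjamini–Hochberg correction across genomes. Wherever either test shows an excess, list recurring motif sequences.

Different verdicts from similar expectations are borderline. A local expectation that climbs clearly toward the observed count indicates an excess shared with surrounding sequence. This does not establish chance origin, because the windows contain the motifs' own guanines.

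Run the helicase comparison under both groupings, and present the results together.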